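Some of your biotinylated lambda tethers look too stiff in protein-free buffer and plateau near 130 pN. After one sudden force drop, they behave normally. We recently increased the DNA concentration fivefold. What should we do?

You are almost certainly catching two DNA molecules between the same pair of beads. Two tethers in parallel share the load, so they look twice as stiff and overstretch at twice the usual 65 pN. The sudden drop is one of them breaking or detaching, leaving a normal single tether. Torsionally constrained DNA also overstretches late, but nearer 110 pN and with roughly normal stiffness at low force.

Go back to your previous DNA concentration, flushing the channel and tubing well so that leftover DNA does not keep the problem going. If catching was too slow before, try 1.5 to 2 times the old concentration and spend less time in the DNA channel. Move into clean buffer as soon as you see a force response. Aim for a tether on about one attempt in four or five, which keeps multiples to roughly 10 to 15% of catches. If you preload DNA onto beads, lower the ratio of DNA to beads instead.

Check every tether before adding protein. A single lambda molecule should have a contour length near 16.5 µm, a persistence length of about 45 to 50 nm and a plateau near 65 pN. Doubles tend to fit with about half the persistence length and twice the stretch modulus, so you can screen at 30 pN or below by overlaying a known good curve. If one bead pair keeps giving doubles, replace it, since it probably carries several molecules.

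You can sometimes rescue a double by holding it at high force until one molecule lets go, provided the survivor passes those checks. For protein measurements I would catch a fresh one, because the dangling DNA can bind protein and form bridges. Also review the data collected since the concentration change, and exclude any traces with a doubled baseline rather than halving their forces, as the two molecules rarely share the load equally.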